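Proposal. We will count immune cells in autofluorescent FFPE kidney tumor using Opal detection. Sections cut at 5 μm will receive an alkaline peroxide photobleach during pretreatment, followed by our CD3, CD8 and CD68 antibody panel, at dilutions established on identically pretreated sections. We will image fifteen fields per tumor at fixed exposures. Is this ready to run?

Review. Getting a damaging step over with before staining sometimes sacrifices the target to spare reagents that would have coped. That happens in RNAscope, which also uses Opal dyes. An early bleach weakens staining there, probably by degrading RNA, so it belongs after the more tolerant amplification trees have formed and before HRP is added.

That problem requires an RNA target awaiting its probe. All three targets here are proteins, detected with antibodies already established after this pretreatment. Broken transcripts cannot change these counts, and there are no trees to wait for. The plan is ready. Bleach during pretreatment, rinse and stain as written.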